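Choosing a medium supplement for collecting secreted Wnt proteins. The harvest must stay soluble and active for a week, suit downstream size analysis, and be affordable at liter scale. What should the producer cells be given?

Give them afamin, ideally by having the producer cells co-express it in serum-free medium. Afamin is the serum protein that shields Wnt's lipid, forming a soluble, active 1:1 complex that is well defined enough for size analysis. Buying it purified is expensive at liter scale, whereas co-expression costs little once established.

I'd set it up this way:

- Use HEK293 cells, preferably in suspension in a chemically defined medium, and put the purification tag on afamin, since Wnts often tolerate tags poorly.
- Start with equal amounts of the two plasmids, and compare a few ratios in 20 to 30 mL cultures. Make a stable line if you will need repeated batches.
- Harvest after three to five days, while viability is still high, because dying cells add vesicles and proteases.
- Spin out the cells, pass the medium through a low-binding 0.22 µm filter, and store it at 4 °C. Avoid detergent and repeated freezing.

Before scaling up, compare reporter activity and size-exclusion profiles on days zero and seven, with afamin-only medium as the control. Wnt3a is the best-established case, and yield and activity vary among the other Wnts. Expect the complex at roughly 110 to 130 kDa, and follow it with a Wnt blot, because excess free afamin elutes close by.

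The alternatives suit different priorities:

- If you can't modify the producer line, add afamin-conditioned medium from a separate culture, titrating from about 10 to 50%. It should be present while the Wnt is being secreted.
- If activity and convenience matter most, 5 to 10% FBS works well, but its lipoproteins, vesicles and albumin complicate sizing. Choose serum that hasn't been heat-inactivated, since heating at 56 °C appears to damage afamin. Even then, about half of Wnt3a can be in larger soluble assemblies. These seem to stay active, so assay those fractions before discarding them.
- If you need Wnt without a protein carrier, purify it in 1% CHAPS, accepting that you will be measuring a detergent complex.

Plain BSA is cheap and reduces losses to plastic, but it is a poor substitute for afamin. Whichever route you take, assay a sample before and after filtration, as a large drop is an early warning of aggregation.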